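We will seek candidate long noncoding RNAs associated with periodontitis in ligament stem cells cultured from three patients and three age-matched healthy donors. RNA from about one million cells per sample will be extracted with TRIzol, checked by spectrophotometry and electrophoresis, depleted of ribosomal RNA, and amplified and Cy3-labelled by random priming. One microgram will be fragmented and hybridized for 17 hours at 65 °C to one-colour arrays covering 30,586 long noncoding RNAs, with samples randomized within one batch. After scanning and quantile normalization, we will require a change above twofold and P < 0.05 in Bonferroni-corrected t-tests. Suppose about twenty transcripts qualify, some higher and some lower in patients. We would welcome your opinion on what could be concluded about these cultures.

These transcripts appear to differ in abundance between the patient and healthy cultures. Could array processing have manufactured the differences? Amplification, labelling and hybridization biases depend largely on sequence, so they affect a given transcript similarly in both groups. Randomization within one batch makes it unlikely that handling tracks disease, and quantile normalization is unlikely to create twenty twofold changes in both directions. Random noise would rarely pass the corrected threshold of about 0.0000016.

The reading therefore holds. You can report about twenty candidate long noncoding RNAs associated with periodontitis in these six cultures, with their directions and fold changes, as a sound shortlist for study in further donors.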